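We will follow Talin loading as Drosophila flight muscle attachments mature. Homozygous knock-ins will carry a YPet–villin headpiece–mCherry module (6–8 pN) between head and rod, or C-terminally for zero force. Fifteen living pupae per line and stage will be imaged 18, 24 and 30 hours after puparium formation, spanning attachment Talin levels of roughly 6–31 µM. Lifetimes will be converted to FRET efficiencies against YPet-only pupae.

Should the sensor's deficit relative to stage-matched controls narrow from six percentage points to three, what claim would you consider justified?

Your lifetimes will average over all the Talin at an attachment, loaded or not. Because the villin headpiece opens over a narrow force range, the deficit mainly reports the fraction of molecules bearing more than about 6–8 pN, and says little about how far above that they are pulled.

With Talin rising fivefold, I would first consider whether FRET between neighbouring molecules could narrow the gap. At 31 µM, the typical spacing is roughly 40 nm, against a Förster radius of 5–6 nm, so randomly placed neighbours would add only about one or two points. Clustering could raise that, but your stage-matched control becomes crowded too. To explain the result, the increase would have to be three points greater at the internal site than at the C-terminus, which seems unlikely. Pupae carrying one donor-only and one acceptor-only allele would test this directly.

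Incomplete mCherry maturation could also shrink the deficit, since donors without a working acceptor report no opening. Halving it would require the functional acceptor fraction to fall by about half, however, and you would see that as a large drop in the control's own efficiency.

I would consider it justified to claim that the proportion of Talin bearing forces above roughly 6–8 pN falls as attachments mature, by about half if control efficiency stays similar. That does not imply that the attachment carries less force or that each engaged molecule is pulled less hard. If Talin rises from 6 to 31 µM over the same interval, half the fraction of five times as much protein gives roughly 2.5 times the concentration of loaded Talin. The result would therefore fit a growing Talin pool in which a smaller share is loaded at any moment, even while total tension rises.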